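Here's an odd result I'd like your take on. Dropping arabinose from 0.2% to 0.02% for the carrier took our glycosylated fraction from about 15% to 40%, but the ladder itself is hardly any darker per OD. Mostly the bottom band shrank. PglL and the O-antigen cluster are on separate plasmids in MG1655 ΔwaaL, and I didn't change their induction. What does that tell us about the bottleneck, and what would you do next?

It suggests that carrier was in excess and something downstream is limiting. If the ladder is unchanged, going from 15% to 40% means total carrier fell nearly threefold, so you gained purity with little extra product. My first guess is the supply of lipid-linked O-antigen, followed by PglL activity, but this result can't separate them. Surplus carrier could also be stuck in the cytoplasm.

I'd stay at 0.02% and do the following:

1. Start deleting wbbH through wbbL by lambda Red, unless your pathway borrows one of those enzymes. MG1655 ΔwaaL retains native O-antigen genes that can suppress glycosylation, possibly by competing for precursors. This doesn't affect every system, so compare both hosts with identical plasmids and induction.
2. Meanwhile, vary cluster and PglL induction separately, at roughly a third, one and three times the current level. Whichever strengthens the ladder is limiting. Too much PglL can slow growth, so record final ODs.
3. Compare periplasmic and whole-cell samples at both arabinose levels. If the extra carrier isn't exported, induce at 25 to 30 °C or try another signal peptide.
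4. If none of these helps, test deleting competing pathways that use the same lipid carrier, such as enterobacterial common antigen. Keep wecA if your O-antigen needs it for initiation.

Judge each change by conjugate per litre, using unsaturated blots with a dilution series. Also, MG1655 consumes arabinose, so induction at 0.02% may have stopped early. Adding a second 0.02% dose after three or four hours is an easy way to see whether you're now running short of carrier overnight.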